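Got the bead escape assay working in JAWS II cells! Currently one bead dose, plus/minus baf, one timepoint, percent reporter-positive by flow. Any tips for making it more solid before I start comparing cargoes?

The main thing is to separate escape from uptake, since a cargo that gets more beads into cells will otherwise look better at escaping. I'd add these, in order:

1. Measure uptake in the same tube. Use beads with a pH-insensitive dye clear of your reporter channels, and score live, single-bead cells. Exclude surface beads with an antibody stain on ice, checked against a cytochalasin D control.

2. Find the linear range. Try 1, 3 and 10 beads per cell at roughly 1, 2, 4 and 6 hours, or later if the reporter needs expression. Titrate cargo per bead too. Choose conditions giving about half the maximum response, so cargoes can score higher or lower.

3. Define the floor and ceiling. Include no beads, beads without the reporter-activating component, and a forced escape control. LLOMe at 0.5 to 1 mM for 30 minutes is a reasonable start, but check viability.

4. Check for free cargo. Add the supernatant from your final bead suspension to cells. Signal there, or in bead-negative cells, suggests shedding and calls for more washing or covalent coupling.

5. Match the bead preparations. Measure cargo per bead, check for clumping and use low-endotoxin protein, since LPS changes phagosome maturation. If cargoes are linked to the reporter, confirm that each retains similar activity.

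6. Replicate across days. Run at least three experiments with two bead preparations, and put a reference cargo on every plate. Record reporter intensity as well as percent positive, and treat each day as one replicate.

Keep the baf arm with matched DMSO, but don't rely on it as your negative. It can reduce pH-dependent escape or increase signal by sparing cargo from degradation. Even high doses may leave enough acidification for escape, so an unchanged signal suggests only that strong acidification isn't required. This may not apply in JAWS II, so check with pHrodo beads throughout the chase. Before calling a cargo pH-independent, also test ammonium chloride at the lowest dose that flattens the pHrodo signal. It alters trafficking too, so a block doesn't prove pH dependence.

With JAWS II, collect both floating and adherent cells, and keep density, GM-CSF and passage range consistent. If you only have time for one pilot, run the dose and time grid with fluorescent beads.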